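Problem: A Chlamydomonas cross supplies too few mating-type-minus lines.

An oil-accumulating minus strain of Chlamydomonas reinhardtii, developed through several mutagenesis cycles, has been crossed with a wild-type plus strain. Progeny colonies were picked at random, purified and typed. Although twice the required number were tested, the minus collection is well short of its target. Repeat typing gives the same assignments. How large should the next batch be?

Likely cause: Doubling the target assumes that both types survive equally. A mutagenized parent can carry rearrangements or harmful mutations that kill some meiotic products and deplete a linked mating type. Random picking cannot recover dead cells. Counts alone will not prove this mechanism, but you can plan without proving it.

Remedy: Estimate the minus fraction, p, and its binomial interval from all unselected viable progeny of these parents. Bring the total typed to 50–100 if necessary. Do not use only the oil-rich lines, since enrichment among them does not give overall abundance.

For k more minus lines, expect to type k/p isolates. At a fraction of one quarter, that is four per wanted line. For about 95% assurance, use the smallest n satisfying np − 1.645√(np(1−p)) ≥ k − 0.5, and repeat with the lower confidence limit for a cautious budget. Divide by your establishment rate.

Plate sparsely, wait for slow colonies and pick them all. Type against both plus and minus testers, then check the new fraction and its interval against p.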